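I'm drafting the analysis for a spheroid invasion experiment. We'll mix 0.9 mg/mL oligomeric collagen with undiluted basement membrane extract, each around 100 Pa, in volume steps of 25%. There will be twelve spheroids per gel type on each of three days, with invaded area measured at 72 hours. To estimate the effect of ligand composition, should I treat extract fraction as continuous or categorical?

Either coding assigns to extract fraction everything that changes along with it, so consider what else does. Whenever one gel replaces part of another, both scaffolds end up more dilute than in their pure forms. Their stiffness declines disproportionately, and the mixture can be weaker than either starting material.

In your series, ligands shift steadily from one end to the other while mechanics pass through a trough. A peak or minimum in invasion near the middle would look like a special ligand ratio, even if the cells were responding to a looser matrix.

For this pairing, expect the storage modulus, G′, to stay level at 25% extract, fall below both pure gels at 50% and 75%, and recover in pure extract. The soft blends have fewer, shorter fibrils, and dilution together with lost connectivity probably outweighs reinforcement. Support is limited, and the trough may move with your materials.

Get triplicate G′ values for all five gels with your extract lot, at 1 Hz and 1% strain after 30 minutes at 37 °C, and inspect branching by confocal reflection. Then use categories, with day as a block, and make 0% against 25% your primary contrast if their moduli agree. Report softened blends as confounded, because even adding G′ as a covariate won't separate ligands, stiffness and connectivity.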